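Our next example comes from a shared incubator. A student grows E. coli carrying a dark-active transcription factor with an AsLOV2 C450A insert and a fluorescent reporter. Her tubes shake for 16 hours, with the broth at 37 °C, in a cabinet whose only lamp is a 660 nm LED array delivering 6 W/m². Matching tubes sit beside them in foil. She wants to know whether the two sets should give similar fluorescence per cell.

Reporter fluorescence builds up during growth, so it reflects the factor's activity over many hours. Had those hours been spent under blue light, we would predict low output, because prolonged exposure can switch even C450A off. But this array emits at 660 nm, where the domain's oxidized flavin essentially does not absorb. The cultures are effectively in darkness.

Predict similar output, then, and analyze as usual. Divide fluorescence by density for each tube, divide the wrapped average by the unwrapped average, and expect a ratio near one.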